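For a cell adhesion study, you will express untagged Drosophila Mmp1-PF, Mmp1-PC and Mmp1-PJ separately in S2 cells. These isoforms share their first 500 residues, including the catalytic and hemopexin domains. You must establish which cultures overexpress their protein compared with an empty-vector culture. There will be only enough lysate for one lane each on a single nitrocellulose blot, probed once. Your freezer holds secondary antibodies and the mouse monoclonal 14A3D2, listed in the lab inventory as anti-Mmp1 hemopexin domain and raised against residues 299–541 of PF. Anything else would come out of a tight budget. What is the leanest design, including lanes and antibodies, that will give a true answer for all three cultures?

The minimum layout is four sample lanes, one for the empty vector and one for each isoform, beside a size marker. The control lane matters because S2 cells can make their own Mmp1, so overexpression means a clear increase over that signal. Ponceau staining of the nitrocellulose shows loading and transfer without using the single probing.

Mmp1 enters the secretory pathway, and some will leave the cells. However, overexpressed protein in transit should still be visible in lysate, so collecting medium adds little. Similar isoform sizes are also harmless, since each construct has its own lane.

The remaining issue is whether 14A3D2 recognises all three proteins. Its inventory label suggests so, because the hemopexin domain is shared. Yet the immunogen runs from residue 299 to 541, while the common sequence ends at 500. Its last 41 residues therefore lie outside the region known to be shared. A monoclonal binds one epitope, and nothing supplied locates it. That tail is only about a sixth of the immunogen, but exposed terminal segments are often good antigens, particularly for antibodies that work on denatured protein.

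If the epitope lies there, PF would give a strong band while PC and PJ could look like the control despite abundant expression. That pattern would be indistinguishable from two failed transfections, with no lysate left to resolve it. An antibody against the shared catalytic domain removes this ambiguity, making it the one justified expense.

Buy one Western-validated antibody against the Drosophila Mmp1 catalytic domain, compatible with a stocked secondary, and use it instead of 14A3D2. Run a marker and equal amounts of empty-vector, PF, PC and PJ lysate, checking loading with Ponceau. Failure of 14A3D2 on PC and PJ is an unproven risk, but too plausible for a single blot. Confidence in this design is high.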